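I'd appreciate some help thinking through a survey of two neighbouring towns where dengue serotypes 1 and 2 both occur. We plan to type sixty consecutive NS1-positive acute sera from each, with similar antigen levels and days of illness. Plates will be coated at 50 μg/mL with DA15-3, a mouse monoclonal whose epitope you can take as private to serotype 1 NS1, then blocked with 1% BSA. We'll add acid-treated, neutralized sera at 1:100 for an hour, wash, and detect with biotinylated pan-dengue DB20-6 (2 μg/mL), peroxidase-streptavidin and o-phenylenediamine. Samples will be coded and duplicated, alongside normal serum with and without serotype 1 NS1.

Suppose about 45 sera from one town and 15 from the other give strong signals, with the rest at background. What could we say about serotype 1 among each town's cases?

I'll start with what produces a signal. The detector recognizes NS1 from any dengue serotype, but it can only label what remains after washing. Since DA15-3 captures only serotype 1, serotype 2 NS1 washes away, and the sandwich as a whole is specific for serotype 1.

Could I be missing serotype 1 cases because a 1:100 dilution leaves too little antigen, or because patient antibodies mask it? That might matter if one town had later samples or more secondary infections. But antigen levels and illness days are similar, and acid treatment reduces masking by immune complexes. To explain the whole gap, the assay would have to miss about two thirds of the serotype 1 cases in one town while catching nearly all in the other. I'd also expect marginal sensitivity to give a spread of weak readings, whereas these are either strong or at background. A few misses are possible, but hardly thirty.

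I also wonder about a local variant lacking the epitope, since being private to a serotype doesn't guarantee presence in every strain. That variant would have to dominate one town's serotype 1 infections while being scarce next door. Nothing suggests this, and serotype 2, already known to circulate, readily explains NS1-positive sera that are blank here. Dengue transmission is focal enough for neighbouring towns to have quite different mixtures.

So I'd conclude that serotype 1 accounts for about 75% of the sampled cases in the first town and 25% in the second, with rough 95% intervals of 62–85% and 15–38%. That is a convincing, roughly threefold difference in its share of NS1-positive acute cases presenting during the survey, though it doesn't measure incidence. The remainder are most likely serotype 2, inferred by exclusion.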